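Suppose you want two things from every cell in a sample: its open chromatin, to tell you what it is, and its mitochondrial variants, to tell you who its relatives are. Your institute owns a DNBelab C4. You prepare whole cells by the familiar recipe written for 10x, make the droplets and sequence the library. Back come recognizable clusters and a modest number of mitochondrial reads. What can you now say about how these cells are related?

A quick analysis would call cells unrelated when their shared variants had simply gone unread. The borrowed recipe uses formaldehyde, and on C4 that costs you most of the attainable mitochondrial signal. The suspected reason is that crosslinked DNA amplifies badly inside the droplets. So start again, fixing whole cells in precooled absolute methanol for ten minutes on ice before washing and gently permeabilizing them. Expect roughly half your fragments or more to be mitochondrial, with cleaner promoter signal. The evidence covers few cell types, so try a small batch of yours first.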